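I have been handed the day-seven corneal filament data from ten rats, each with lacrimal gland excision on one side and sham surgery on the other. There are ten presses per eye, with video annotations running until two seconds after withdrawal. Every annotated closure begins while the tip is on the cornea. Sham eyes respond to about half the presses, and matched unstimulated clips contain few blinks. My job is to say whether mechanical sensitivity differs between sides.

The natural first move is to calculate the percentage of presses that drew any blink and compare the two eyes within each rat. I should consider whether that percentage means what I need it to mean.

It misleads when an eye stays open under pressure and then blinks as the filament comes off. That can happen a week after gland removal, and enough of those blinks can make a reduced response look heightened. Here, though, the annotations cover the period after withdrawal, and all closures start during contact. The release-only count is zero, so the any-blink percentage is exactly the pressure percentage. Rescoring would change nothing.

I will therefore use 100 × presses with a blink / valid presses for each eye. I will subtract sham from excised within each rat and report the mean difference with its confidence interval, treating the ten rats as my sample. The sham rate leaves room for a shift either way, and background blinking is low. I can read the difference as a change in mechanical responsiveness at this force.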